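A polymer chemist would naturally assume that any polymer still in cellulose after thorough washing is grafted to it. Yet I read that crosslinked methacrylate particles, formed in the cellulose solution, get trapped when water precipitates it. They survive washing and greatly inflate the infrared estimate of grafting.

My other reading concerns triarylamine amides, whose hydrogen bonding is calculated from lost free N–H absorbance. Radicals made by light deplete that band too, probably by gathering neutral molecules, so bonding comes out high. Both measurements have two sources and only one label.

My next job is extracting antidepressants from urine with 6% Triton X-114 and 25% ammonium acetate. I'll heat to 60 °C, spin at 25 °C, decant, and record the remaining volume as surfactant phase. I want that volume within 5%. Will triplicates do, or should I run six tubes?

I too would be assigning everything retained to a single material, and a passenger present in every tube won't average away. Salt solution could be my equivalent of the trapped particles or the radicals. Six volumes might agree beautifully and all be too large.

In plasma, 20–30% ammonium acetate can sandwich the surfactant between aqueous layers, of which decanting removes just the top one. Urine may differ, so I'll first count layers in a pilot tube. If there's liquid under the viscous phase, every tube will need it slowly withdrawn by microsyringe after decanting, before measurement or dilution. A re-spin should then reveal no more aqueous liquid. I'll choose the replicate number from the scatter of those isolated volumes.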